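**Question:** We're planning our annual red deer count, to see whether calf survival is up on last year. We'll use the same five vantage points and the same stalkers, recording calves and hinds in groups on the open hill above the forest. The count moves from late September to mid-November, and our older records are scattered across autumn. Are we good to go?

**Best answer:** You have a fixed view of part of a system, used at two different times. Holding the view still doesn't hold its contents still. A skull opening in a young minipig frames different brain tissue months later, as the skull remodels, so labelled sites seem to vanish when they are merely under bone.

For you, the hill is the opening and the forest is the bone. If hinds with calves come out later in the season than the rest, you could mistake their arrival for better survival.

I can't say that red deer do this. But in caribou the counted ratio can grow over autumn while the true number of calves shrinks, possibly because mothers join visible groups late. A delayed count therefore isn't automatically conservative. Keep September if possible. If not, model your old ratios on day of year and year, and subtract the daily slope times the delay from November's ratio. Repeat with both confidence limits, even for a nonsignificant slope. Claim improvement only if it exceeds sampling error each time.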